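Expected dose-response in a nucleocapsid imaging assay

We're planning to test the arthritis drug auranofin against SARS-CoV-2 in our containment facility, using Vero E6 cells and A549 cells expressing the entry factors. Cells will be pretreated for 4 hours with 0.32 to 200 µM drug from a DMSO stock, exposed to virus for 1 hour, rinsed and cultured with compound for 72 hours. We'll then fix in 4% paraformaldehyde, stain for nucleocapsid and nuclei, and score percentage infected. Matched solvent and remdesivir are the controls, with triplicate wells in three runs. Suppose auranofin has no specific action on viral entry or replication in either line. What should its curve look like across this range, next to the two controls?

With no specific antiviral action, you might expect auranofin to give a flat line at the solvent level, while remdesivir gives a sigmoidal fall in infection with nuclei preserved.

That requires the cells to tolerate the drug, and over this range they will not. Auranofin inhibits thioredoxin reductase and typically kills cultured cells at roughly one to a few micromolar over three days. Your top dose is tens to hundreds of times higher. Stressed cells make less viral protein and dead cells detach, so scoring a percentage does not correct for the damage.

Expect infection near the solvent level at the lowest doses, then an apparent fall around the low micromolar range as nuclear counts collapse. Higher doses will leave too few cells to score, giving erratic or undefined percentages. The solvent curve should stay flat if DMSO is kept low.

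Run uninfected viability plates for both lines, plot nuclear counts alongside infection, and extend the dilutions downward. Here, the apparent IC50 should lie close to the cytotoxic concentration, showing that the fall reflects toxicity.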